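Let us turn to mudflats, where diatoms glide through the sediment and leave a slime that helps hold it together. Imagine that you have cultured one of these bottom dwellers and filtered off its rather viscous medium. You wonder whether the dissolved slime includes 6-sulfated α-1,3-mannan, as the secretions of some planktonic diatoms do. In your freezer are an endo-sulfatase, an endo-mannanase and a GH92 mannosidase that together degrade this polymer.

It is tempting to think that specific enzymes let you skip purification. But they can be completely inactive in exudate that has only been concentrated and desalted. A membrane sorts by size, so any large inhibitor stays with your target. Sulfated fucans are suspects, although nobody has identified the culprit and the evidence is slim.

So sort by charge first. Put the medium on an anion-exchange column, raise the salt stepwise to 2.5 M NaCl, and use acid hydrolysis to find the mannose-rich fractions, probably near 2 M. Desalt those and digest them beside a control with boiled enzymes.

Now, what have you made? It is mostly mannose-6-sulfate. You can measure it as reducing sugar with PAHBAH, but to see free mannose you need a fourth enzyme, an exo-acting sulfatase.

Suppose you still see nothing. Add the same dose of pure mannan to your fraction and to buffer. If the fraction gains less signal, purify again. Only when the gains match may you say that this particular mannan was not detected. Until then, your answer is inconclusive.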